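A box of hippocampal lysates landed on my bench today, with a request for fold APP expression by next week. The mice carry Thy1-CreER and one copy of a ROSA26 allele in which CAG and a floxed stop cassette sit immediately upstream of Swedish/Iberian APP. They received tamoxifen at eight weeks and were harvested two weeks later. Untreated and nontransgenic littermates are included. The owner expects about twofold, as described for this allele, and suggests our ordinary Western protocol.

Does this need anything beyond the ordinary blot? CreER and APP together remind me of crosses that pass through a Cre-dependent tTA allele to reach a tetO responder. In those, the converter can fail completely despite a strong promoter and good reporter results, and I would question any expected level borrowed from another combination.

In this genotype, though, removing the stop lets CAG drive APP itself. No tTA is involved, so I have no converter to compare or replace. The twofold expectation also refers to APP from this very allele in heterozygotes. It is a reasonable basis for setting up the assay, and I'll use the protocol the owner suggested.

I'll run 6E10 with our positive lysate to identify human APP, then Y188 for the total, with standards from 0.5 to 4 times endogenous. Each sample's APP/GAPDH ratio gets divided by the mean nontransgenic ratio. The untreated littermates will show any expression without tamoxifen. Then I'll send back the individual values and group means. I can start the gels tomorrow.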